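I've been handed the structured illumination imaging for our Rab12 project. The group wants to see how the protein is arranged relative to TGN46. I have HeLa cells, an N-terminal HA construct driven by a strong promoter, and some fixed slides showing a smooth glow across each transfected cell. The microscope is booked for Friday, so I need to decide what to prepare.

Most people would move the tag first, or trust the better optics to sort things out. But a C-terminal tag could disturb prenylation, and either version would leave surplus Rab12 in the cytosol, covering the Golgi pool. That background would also add noise to my reconstruction. I can't wash it off the existing slides because it is already crosslinked.

So I need fresh cells, drained of cytosol before they meet fixative. I'll make cold buffer with potassium acetate at 110 mM, HEPES at 20 mM (pH 7.2) and magnesium acetate at 2 mm concentration, that is, 2 millimolar. I'll rinse twice, then hold the coverslips on ice for 5 minutes in buffer plus 40 µg/mL digitonin. They then get a 5-minute soak at fivefold buffer strength, with a normal rinse on either side, and only then paraformaldehyde.

The support for this is qualitative, and other groups have had uneven results. Before Friday I'll check that soluble GFP leaves and that TGN46 looks as it does without extraction. My legend should say that I'm mapping only the Rab12 that withstands washing.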